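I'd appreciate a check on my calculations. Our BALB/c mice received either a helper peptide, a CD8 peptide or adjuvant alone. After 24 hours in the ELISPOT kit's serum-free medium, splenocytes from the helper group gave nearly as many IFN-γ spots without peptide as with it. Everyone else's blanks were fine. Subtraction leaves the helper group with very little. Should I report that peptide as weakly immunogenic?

A no-peptide well still exposes cells to the medium, whose proteins may stimulate cells primed by just one immunogen. If those cells also recognize your peptide, subtraction removes real responders, however clean the other groups look.

Replate each animal's splenocytes in kit medium alongside base RPMI lacking serum or any protein supplement, which suffices for 24 hours. Include blank, irrelevant-peptide and matching-peptide wells, then recalculate matching minus blank. If blanks stay high in kit medium but drop in RPMI with recall intact, judge immunogenicity from the RPMI values for all three groups.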